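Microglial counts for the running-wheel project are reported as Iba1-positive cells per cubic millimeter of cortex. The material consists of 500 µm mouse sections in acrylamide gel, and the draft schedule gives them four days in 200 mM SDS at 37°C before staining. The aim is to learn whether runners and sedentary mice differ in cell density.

1. Revisit the schedule before counting, since unstained cells lower apparent density. Labeling depth is typically greatest after one to two SDS days and declines by three, probably reflecting damaged epitopes.
2. Test those three times on spares from three mice, because outside evidence is mixed. Stain for one day and image identically.
3. Plot each plane's mean cell intensity minus mean background. Select the time with the deepest half-maximum and undiminished brightness, which transparency cannot predict.
4. Process both groups that way, confirm central labeling, and divide counts by volume.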